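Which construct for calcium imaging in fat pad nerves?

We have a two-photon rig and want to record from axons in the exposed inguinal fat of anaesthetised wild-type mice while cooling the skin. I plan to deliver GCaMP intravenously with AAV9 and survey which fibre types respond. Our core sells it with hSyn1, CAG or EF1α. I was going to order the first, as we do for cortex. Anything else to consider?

Best answer: Order EF1α. By this route, hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive axons in inguinal fat, although most nerves there contain synapsin. Your survey could omit both populations, and anti-GFP staining afterwards would not reveal them. EF1α reaches both, with less non-neuronal signal than CAG. Identify fibres by counterstaining, or restrict expression with a Cre-dependent construct and driver line. Results vary between labs, so before recording, fix a pilot pad and check what fraction of each stained class carries GCaMP.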